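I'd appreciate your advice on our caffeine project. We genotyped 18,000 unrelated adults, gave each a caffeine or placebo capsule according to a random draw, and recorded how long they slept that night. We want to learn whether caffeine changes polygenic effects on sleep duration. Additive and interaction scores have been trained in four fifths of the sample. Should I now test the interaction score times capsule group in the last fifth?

Yes, go ahead. That product can mislead when the exposure is heritable and the outcome might modify its genetic effects, as could happen with habitual coffee drinking. Your capsules were assigned by chance, so neither genes nor sleep could shape the exposure.

In the held-out fifth, standardize the scores and fit:

sleep ~ S_add + capsule + S_int + **S_int×capsule** + covariates.

Test the product with robust standard errors, since caffeine may also change how variable sleep is. The design already settles the direction, so you can use capsule group as recorded.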